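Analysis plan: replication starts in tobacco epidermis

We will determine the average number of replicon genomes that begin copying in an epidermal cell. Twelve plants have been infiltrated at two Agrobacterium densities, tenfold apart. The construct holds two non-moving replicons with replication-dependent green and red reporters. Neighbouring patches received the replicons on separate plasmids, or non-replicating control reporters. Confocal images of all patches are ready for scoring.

A hasty conversion of the double-positive fraction could report only half the true founder number. It assumes equal colour shares, yet even physically linked replicons can establish unequally, which reduces doubles just as a narrow bottleneck would. We will therefore estimate number and share together.

1. For each plant and treatment, we will tally green-only (G), red-only (R) and double (B) cells.
2. We will calculate the founder mean, λ = ln(1 + B/R) + ln(1 + B/G), and green share, p = ln(1 + B/R)/λ.
3. Where plants agree on λ, we will fit one λ per treatment with a separate p per plant, maximising the summed G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Here Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr replaces p with 1 − p.
4. We will report p, λ and founders per fluorescent cell, λ/(1 − exp(−λ)), bootstrapping whole plants.

Because any single sample fits exactly, validation will rest on high control co-expression and stable λ across densities and construct designs.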